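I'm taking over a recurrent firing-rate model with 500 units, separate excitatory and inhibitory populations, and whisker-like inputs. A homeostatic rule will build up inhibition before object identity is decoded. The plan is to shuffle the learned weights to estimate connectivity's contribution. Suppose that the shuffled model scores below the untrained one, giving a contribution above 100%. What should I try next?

Removing a benefit ought to take me back to baseline. Going below it would suggest that the removal broke something else. That is a hazard whenever one component supports several functions: all the harm gets booked against the function I meant to test.

Replication researchers meet this with a mutant of a yeast DNA-binding complex. Intended only to stop ATP hydrolysis, it also binds weakly under demanding conditions, exaggerating what hydrolysis does.

My shuffle would be that mutant, with stability in place of binding. In spiking models, shuffling can strand strongly driven cells with weak inhibition, probably destabilising them. For rate units this is only a suspicion, so I'd look for saturation or large shared oscillations.

More shuffles wouldn't show that the improvement needed learned connections. Next I'd draw an untrained model from the original weight distribution and scale its inhibition to the trained model's final excitation/inhibition balance. With plasticity off and inputs unchanged, I'd check that activity levels and correlations agree, then fit a fresh decoder. In spiking networks this can recover nearly the entire gain. If balance is enough here too, the two accuracies should be close.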